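A treatment can be harsh and still spare the one small feature that a measurement needs. Today's reading gave me two examples, with no common mechanism.

Microscopists use lithium borohydride to bleach antibody dyes between rounds of staining. Yet AZDye 488 attached to EdU, a label in newly copied DNA, stays bright for unknown reasons and contaminates later images.

In proteomics, fixed sections tagged with biotin get discarded after a colour stain, on the assumption that the tag is no longer usable. After Deep Space Black staining they still give much the usual protein profile, probably because hot detergent uncovers the firmly attached biotin.

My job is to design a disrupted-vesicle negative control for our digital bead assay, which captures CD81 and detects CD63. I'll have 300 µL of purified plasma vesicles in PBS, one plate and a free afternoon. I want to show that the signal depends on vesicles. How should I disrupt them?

Whatever I choose has to remove the detected feature itself. My equivalent of the lingering dye or biotin is a patch of membrane holding both proteins, and mere lysis may leave plenty. The control would read high and discredit a sound assay.

Here the signal can even grow, which neither example predicts. Tween-20 at 15% can almost triple it, probably by multiplying double-marked fragments. Long sonication alone brings it near background and has better support, though the evidence is modest.

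So I'll sonicate matched, detergent-free aliquots for 0, 5, 10, 20 and 30 minutes, keeping them cool. I'll assay equal inputs, calculate (treated − blank)/(untreated − blank) from average enzymes per bead, and take the shortest time that plateaus near zero, likely about 20 minutes.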